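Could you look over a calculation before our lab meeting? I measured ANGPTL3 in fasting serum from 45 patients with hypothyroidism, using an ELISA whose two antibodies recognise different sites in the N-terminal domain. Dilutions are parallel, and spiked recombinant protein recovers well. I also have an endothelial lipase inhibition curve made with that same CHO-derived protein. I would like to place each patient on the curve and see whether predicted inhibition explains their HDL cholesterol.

Your curve was made with cell-derived protein, whereas your unknowns are serum, and the two hold different forms of ANGPTL3. Cells secrete mostly trimers, which inhibit endothelial lipase. The main serum form appears to be full-length monomer, which does not. Two different N-terminal antibodies detect both, so expect your values to exceed the trimer concentration more than twofold. Neither parallelism nor recovery of added trimer would expose this.

Set the calculation aside and measure trimers.

1. Split one of your antibodies, provided it is monoclonal. Biotinylate one portion for capture and label the other for detection. Capture uses up a monomer's single epitope, leaving only oligomers detectable.
2. Check the trimer content of your wild-type standard by blue native PAGE or mass photometry, then calibrate. Divide ng/mL by 190 to obtain nM.
3. Separate pooled serum on Superdex 200 and assay fractions for trimer, total ANGPTL3 and ANGPTL3/8. Look for one early trimer peak, ANGPTL3/8 slightly later, and a larger, overlapping monomer peak in the total assay.
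4. Repeat with separate spikes of wild type and the trimerisation-defective mutant L124A. Wild type should lift the trimer peak. L124A should lift the second total peak while hardly changing trimer signal.
5. Identify that second peak by immunoprecipitation and blue native PAGE. Serum monomer elutes too early for size markers to be trusted.
6. Test purified ANGPTL3/8, whose two ANGPTL3 chains could bridge your antibodies. Correct for any signal or change clones.
7. Relate HDL to fasting trimer concentration, also reporting total, ANGPTL3/8 and the trimer-to-total ratio in matching units.

Even trimer values are not validated for predicting percentage inhibition in patients, and the assay includes any larger oligomers. Monomer inactivity is inferred from mutants in vitro, and its predominance rests on limited healthy material, so fractionate a patient pool as well.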